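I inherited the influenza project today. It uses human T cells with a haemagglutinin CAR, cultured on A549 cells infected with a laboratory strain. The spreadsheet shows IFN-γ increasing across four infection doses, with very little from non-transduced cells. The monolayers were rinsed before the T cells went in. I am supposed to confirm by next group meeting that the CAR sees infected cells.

Where else is haemagglutinin in those wells? It is on virions, which keep budding after the rinse. They could trigger the CAR and give this same trend, though I don't yet know that they do.

I'll put a purified virion titration on T cells without A549s and read IFN-γ after 24 hours, alongside irrelevant-CAR and non-transduced controls. If only ours responds, the spreadsheet could reflect particles, cells or both. Either way, I want haemagglutinin staining on unpermeabilised targets and CAR-specific lysis before telling everyone it sees infected cells.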